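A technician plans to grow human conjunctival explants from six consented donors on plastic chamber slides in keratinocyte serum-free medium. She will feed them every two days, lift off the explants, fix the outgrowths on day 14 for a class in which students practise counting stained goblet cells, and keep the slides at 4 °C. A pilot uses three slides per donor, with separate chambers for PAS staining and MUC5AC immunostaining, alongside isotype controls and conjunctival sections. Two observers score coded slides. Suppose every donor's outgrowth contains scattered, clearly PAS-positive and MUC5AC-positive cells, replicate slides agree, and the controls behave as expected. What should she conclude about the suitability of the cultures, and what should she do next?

The cultures need only provide recognisable goblet cells that students can count. Keratinocyte serum-free medium tends to favour proliferating, non-goblet epithelium, so the main risk beforehand was an outgrowth with almost none. Clearly positive cells from all six donors on day 14 answer that concern, and a scattered distribution suits the exercise because individual cells are easy to distinguish.

PAS alone could mislead, since it also stains glycogen in ordinary epithelial cells. However, MUC5AC staining in parallel chambers, supported by the isotype controls and conjunctival sections, independently shows that goblet cells are present. Separate chambers cannot prove that every PAS-positive cell contains MUC5AC, but counting practice does not require that, so diastase digestion or double staining would add little. The goblet cells might also have migrated from the explant instead of differentiating in culture. That would matter in a study of differentiation, but it makes no difference to a student at the microscope.

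Lifting the explants could tear the cell sheet, and plastic can interfere with clearing solvents or fluorescence. The pilot has already produced readable, concordant slides under coded scoring, which makes either problem unlikely with the same handling. Storage is less directly tested, although fixed mucin and the PAS reaction product are generally stable, so the risk from ordinary refrigeration before a class appears small.

She can reasonably conclude that the cultures are suitable for teaching goblet cell counting, without implying that their counts represent density in living conjunctiva. She should go ahead and prepare the class slides with the same medium, feeding schedule, day 14 fixation and staining, and keep them at 4 °C as planned.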